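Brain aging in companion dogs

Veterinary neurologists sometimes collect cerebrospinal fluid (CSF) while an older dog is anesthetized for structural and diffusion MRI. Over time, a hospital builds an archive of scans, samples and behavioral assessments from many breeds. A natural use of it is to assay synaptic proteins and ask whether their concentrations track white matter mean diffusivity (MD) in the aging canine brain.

A quick regression could attribute to synaptic loss a pattern produced by ventricle size, which varies with both breed and age. Dogs with roomy ventricles may have more dilute proteins and more CSF within their white matter voxels, raising MD. Masking by fractional anisotropy and controlling for white matter volume can leave this pattern intact.

Measure each dog's ventricles and cranial cavity, regress ventricular volume on intracranial volume, and standardize the residual. Model MD from protein, age, sex and relevant covariates such as breed. Then add the residual, using the same dogs. Treat every protein and region separately, as they need not respond alike.

Present both protein estimates with confidence intervals, along with 1 − (second estimate / first estimate). Repeat without dogs showing cognitive dysfunction. An estimate that barely moves supports a relationship independent of ventricle size. A large reduction leaves the relationship entangled with enlargement, which can include real atrophy.

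This reasoning comes from limited human evidence, so check its relevance by plotting the residual against protein levels and MD in your own animals.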